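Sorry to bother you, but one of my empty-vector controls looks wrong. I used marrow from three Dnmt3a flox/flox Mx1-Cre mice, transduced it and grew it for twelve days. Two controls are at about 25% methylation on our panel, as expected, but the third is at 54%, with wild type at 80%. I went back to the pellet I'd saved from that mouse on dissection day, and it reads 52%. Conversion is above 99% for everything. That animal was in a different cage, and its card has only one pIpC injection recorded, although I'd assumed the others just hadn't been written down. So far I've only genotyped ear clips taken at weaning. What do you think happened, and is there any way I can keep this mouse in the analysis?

Most likely the card is right, and a single pIpC dose gave incomplete deletion. With deleted marrow at 25% and wild type at 80%, 52% suggests that roughly half the cells escaped. Your saved pellet shows that the difference was there before transduction or culture.

Weaning ear clips can't show deletion in marrow, so I'd do the following:

- Run a PCR distinguishing floxed, deleted and wild-type alleles on unconverted pellet DNA from all three mice. A substantial remaining floxed band would support incomplete deletion.
- Look for a wild-type band, which would point to the less likely explanation of a flox/+ animal or mixed sample.
- Quantify the remaining floxed exon by qPCR or ddPCR, including day-twelve DNA, since band intensity is only a rough guide.

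If deletion is partial, this mouse can't count as a knockout. Apply one deletion threshold to every animal, say 90%, and exclude all wells from any that fail, reporting why. You can still show it separately as a partial deletion, compared with its own empty-vector control. If it is fully deleted, keep it and show the analysis with and without it.

I'd start inducing a replacement now and check this mouse's cage mates. Next time, confirm deletion in blood before harvesting.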